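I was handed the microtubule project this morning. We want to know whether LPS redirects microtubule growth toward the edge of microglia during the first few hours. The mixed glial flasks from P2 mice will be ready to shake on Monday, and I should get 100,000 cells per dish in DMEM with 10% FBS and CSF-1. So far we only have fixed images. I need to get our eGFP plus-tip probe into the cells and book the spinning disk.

These are neonatal mouse shake-off cells in serum, so ordinary AAV-DJ should transduce them readily. My reflex of choosing mRNA, or an evolved capsid and a week's wait, would waste effort. I'll order single-stranded AAV-DJ with CBh and add 5 × 10^4 genomes per cell on Monday, making 5 × 10^9 per dish. I'll book Wednesday, expecting weak, even fluorescence that suits tracking, with inflammatory markers unchanged. Other labs report mixed outcomes, so I'll first check comets in spare dishes and run virus-only against untreated qPCR.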